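A negative PCR from a sheep's nasal swab is easily taken to mean that the animal carries no mycoplasma. Yet the extract can inhibit amplification, possibly through its abundant background DNA, so strongly that tenfold dilution uncovers more carriers.

An equally hasty observer would say that rice leaves ignore caterpillar spit. The leaves do answer with a burst of peroxide, but the spit suppresses the luminol glow that reports it, probably through small molecules. Both false negatives come from material that enters the assay alongside the target.

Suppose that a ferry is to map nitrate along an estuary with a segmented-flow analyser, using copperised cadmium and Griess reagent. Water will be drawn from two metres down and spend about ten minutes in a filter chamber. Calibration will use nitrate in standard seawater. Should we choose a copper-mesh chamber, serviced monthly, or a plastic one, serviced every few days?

One option steeps the sample in a slowly dissolving material just before measurement. Anything acquired there can obstruct the detection chemistry, while a calibration in cleaner liquid stays perfect. The unwanted companion here is copper, and the vulnerable step is dye formation. Thiols and chloride in estuarine water apparently hold copper as Cu(I), which probably breaks down the diazonium intermediate. The ferry could produce a plausible map that understates nitrate, especially in saltier reaches.

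Choose plastic. Copper filter assemblies can cost cadmium–Griess analysers 20–90% of their reading, though the loss in this chamber would need measuring. Unlike swab material or spit, this interferent can simply be left out. Fit a 0.45 µm polyethersulfone filter and avoid brass fittings. To assess the copper chamber, pass the same fresh estuarine water through both, at several salinities with ten minutes' contact, and compare 100 × (copper/plastic − 1) with replicate scatter. A pass in standard seawater, even spiked with Cu(II), cannot clear it.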